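Molecules often get help in holding on to one another, and a test that leaves out the help can miss the attachment. Take nanobodies, which are miniature antibody fragments. Some bind their receptor on cells only when a particular drug occupies it, since a nanobody can touch drug and receptor together. Stain without the drug, and real binders are written off.

Sugar chemists meet a related difficulty. To test whether a protein recognises a sugar, they mount the sugar on a carrier molecule. One carrier can give a clear signal and another none, possibly because the sugar is harder to reach. In both fields, binding depends on more than the two named participants.

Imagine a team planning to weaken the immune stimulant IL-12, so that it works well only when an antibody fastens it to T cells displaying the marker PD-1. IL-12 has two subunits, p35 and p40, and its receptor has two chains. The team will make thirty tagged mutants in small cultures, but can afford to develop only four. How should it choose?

Screening against one purified chain would be quick. But the second chain, like the drug, provides extra contacts, and the membrane, like the carrier, governs presentation. Without them, a mutant may appear to have lost a grip that it still has.

The twist is that this team wants weak binders, so the mistake would put the wrong mutants on its shortlist. A p35 mutant that fails on one chain but clings to cells gains almost nothing from targeting, whereas a p40 mutant that barely binds cells recovers strongly. Probably the antibody can replace only the initial capture, though few designs have been examined.

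The team should therefore choose mutants that have lost binding to whole cells carrying both chains. Reduced potency alone will not do. That means measuring binding by flow cytometry, from about 10 pM to 1 µM, before attaching any antibody, with normal IL-12 and receptor-free cells as references. Beginning with p40 mutants, it should keep four that bind poorly yet signal at high doses. Each should then be fused to both anti-PD-1 and an irrelevant antibody, to see how far targeting lowers the dose needed.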